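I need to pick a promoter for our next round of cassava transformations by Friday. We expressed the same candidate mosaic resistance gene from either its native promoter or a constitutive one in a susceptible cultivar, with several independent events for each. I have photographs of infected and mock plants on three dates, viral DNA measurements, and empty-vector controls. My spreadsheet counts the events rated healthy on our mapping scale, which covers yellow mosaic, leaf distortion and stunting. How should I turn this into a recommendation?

Go back to the photographs before ranking the promoters. A single transferred gene can bring virus down tenfold or more and relieve one symptom while another stays near control levels. If your greener plants still have distorted leaves, both constructs could fail your healthy cutoff even though one works well.

Have a colleague code the images. Rate mosaic, distortion and stunting from 1 to 5 against mocks of the same event, keeping three columns for each date and no total or worst score. Test each event against the empty-vector controls, symptom by symptom, using Mann–Whitney tests corrected for multiple comparisons. Then divide control viral load by each event's load and see which columns improve as virus falls. This pattern rests on narrow evidence from Arabidopsis, so let your cassava data identify the responsive symptom.

Favor the promoter whose independent events most consistently combine lower load with lasting relief of at least one symptom. List the remaining damage as incomplete protection. Make Friday's choice provisional until you have repeated the comparison with that symptom named beforehand.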